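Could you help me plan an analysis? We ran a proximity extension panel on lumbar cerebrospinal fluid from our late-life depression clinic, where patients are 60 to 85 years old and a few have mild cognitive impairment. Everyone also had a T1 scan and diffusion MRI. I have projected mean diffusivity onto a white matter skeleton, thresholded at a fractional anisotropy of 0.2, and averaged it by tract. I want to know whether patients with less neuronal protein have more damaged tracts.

What catches my eye is that your panel reflects concentrations in cerebrospinal fluid (CSF), at ages when ventricles differ greatly in size. Large ventricles may dilute proteins. They may also put more fluid into voxels counted as white matter, and since CSF has about four times the diffusivity of that tissue, a little is enough to raise mean diffusivity (MD). You could get low protein with high MD without any biological link. Partly contaminated voxels can pass your anisotropy threshold, and a white matter volume covariate will not rule this out.

Here is the plan.

1. Segment total ventricular volume and intracranial volume from each T1 scan.
2. Regress ventricular volume on intracranial volume and standardize the residuals. This gives V, ventricular size adjusted for head size.
3. Plot V against every protein and every tract's MD.
4. Fit MD ~ protein + age + sex + your other covariates, then add V, keeping exactly the same patients. This step matters most. Do it for each protein and tract, because one may hold while another collapses.
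5. Report both protein coefficients, their confidence intervals, and the attenuation, 1 − (coefficient with V / coefficient without V). Lost significance alone may only mean lost precision.
6. Repeat without the cognitively impaired patients.

Describe a stable coefficient as an association independent of ventricular size. If a coefficient shrinks substantially, write that the association cannot be separated from ventricular enlargement. Stop short of calling it an artifact, since enlargement also reflects real degeneration and adjustment may remove true signal.

The evidence for this mechanism is limited, so probe it in your own data. Eroding the masks away from fluid probes contamination, as does free-water modeling if you acquired multiple shells. Normalizing to a reference protein probes dilution.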